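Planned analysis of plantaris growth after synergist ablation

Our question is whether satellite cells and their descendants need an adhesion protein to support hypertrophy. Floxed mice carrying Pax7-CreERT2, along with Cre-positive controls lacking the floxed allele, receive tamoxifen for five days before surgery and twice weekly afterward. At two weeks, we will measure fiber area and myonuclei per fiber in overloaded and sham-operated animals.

Postoperative tamoxifen complicates interpretation when HSA-CreERT2 is used to make a claim about preexisting fibers. That promoter comes on in differentiating satellite cell progeny, so deletion can apparently spread to cells that have yet to fuse. In that design, dosing should stop well ahead of surgery and any returning expression should be measured.

Our driver is Pax7-CreERT2, and the satellite cell lineage is the intended target. Deletion before fusion is exactly what we need, and repeated doses help catch cells that escaped the first course. We will therefore retain the schedule.

Fiber area and myonuclear number will each be averaged per mouse and analyzed with genotype, surgery and their interaction as factors. We will report the interaction with its confidence interval. A smaller overload response in knockouts will be read as a requirement for the protein in the satellite cell lineage.

Experience with inducible drivers during overload varies among groups, so routine validation will include confirming recombination in myogenic cells sorted from our own animals during the first postoperative week.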